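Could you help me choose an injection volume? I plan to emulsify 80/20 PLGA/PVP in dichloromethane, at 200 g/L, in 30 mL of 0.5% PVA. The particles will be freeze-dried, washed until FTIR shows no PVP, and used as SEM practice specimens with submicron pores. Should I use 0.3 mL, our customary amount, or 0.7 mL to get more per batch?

Most people would worry about leftover PVP masking the surface, but your washing endpoint covers that.

What catches my eye is that the customary amount keeps the solvent below saturation, which hardens droplets quickly. Driving a forming step that hard can stunt a structure that needs time to develop. In this blend it keeps pores under a micron, probably by freezing PVP domains early. Anyone wanting micron-scale pores has to move up to 2–2.5% oil to water, while staying short of 3%, where pores shrink again or disappear.

That only counts as a loss if large pores are the goal, and you want submicron ones. Your 0.3 mL is 1%, which produces them, whereas 0.7 mL is about 2.3% and would make them too big. Inject 0.3 mL as usual, and make extra batches if you need more.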